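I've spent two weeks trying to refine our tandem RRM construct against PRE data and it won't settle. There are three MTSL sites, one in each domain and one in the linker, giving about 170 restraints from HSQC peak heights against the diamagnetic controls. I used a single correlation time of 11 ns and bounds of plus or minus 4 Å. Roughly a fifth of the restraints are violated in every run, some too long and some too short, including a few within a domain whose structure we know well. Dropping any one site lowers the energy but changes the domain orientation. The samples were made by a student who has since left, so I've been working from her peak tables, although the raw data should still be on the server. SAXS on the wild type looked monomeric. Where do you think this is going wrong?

I suspect you're fitting one structure to two domains that move relative to each other, as tandem RRMs often do. PREs heavily weight brief close approaches, so each site can demand a different orientation. However, that wouldn't explain violations between a label and its own domain, so I'd check the inputs before refining again.

Start by reprocessing the raw spectra identically and plotting para/dia ratios by residue. Distant residues should sit near 1.0, and a plateau elsewhere suggests a scaling error, or leftover free label if it's low. Inspect the violated residues for overlap, misassignment and split diamagnetic peaks, and overlay each control on wild type to check the fold. Amides within about 10 Å of the label should vanish. If they survive, suspect incomplete labelling or reduced nitroxide, which makes distances too long and usually means remaking the sample.

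Next, fit each domain's label against that domain alone, using three to five MTSL conformers, since a single position can produce errors in both directions. Treat ratios below about 0.15 as upper distance limits only, and those above 0.85 as lower limits only. Leave the linker site out for now. I wouldn't spend time on the 11 ns, because even a twofold error changes distances by only about 12%.

Once those fits work, hold the domains rigid and add the interdomain data. If one orientation still fails, fit a small ensemble directly to PRE rates, for example in Xplor-NIH, holding back 10 to 20% of the data to catch overfitting. Test the result against your SAXS curve too, as a monomer can still be flexible. Measuring 15N R1 and R2 would show independently whether the domains tumble together.

If a site fails even within its own domain, remake that one first, confirm labelling by mass and measure amide proton R2 before and after ascorbate. Run it at two concentrations, say 50 and 150 µM, because PREs detect transient intermolecular contacts that SAXS can miss.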